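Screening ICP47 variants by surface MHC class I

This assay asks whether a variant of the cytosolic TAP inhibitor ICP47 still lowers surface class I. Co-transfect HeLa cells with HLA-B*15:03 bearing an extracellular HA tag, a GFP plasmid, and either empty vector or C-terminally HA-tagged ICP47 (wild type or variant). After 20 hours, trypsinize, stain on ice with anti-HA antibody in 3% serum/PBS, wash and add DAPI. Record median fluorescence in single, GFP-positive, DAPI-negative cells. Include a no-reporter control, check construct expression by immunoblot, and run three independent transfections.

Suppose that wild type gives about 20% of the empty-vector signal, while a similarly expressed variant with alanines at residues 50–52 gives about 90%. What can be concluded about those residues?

The signal begins as tagged heavy chain in the ER, which must acquire peptide, reach the surface, survive harvesting and bind antibody. Some class I alleles load peptide fairly well without TAP, and trypsin could remove some surface protein. However, the HA epitope has no lysine or arginine for trypsin to cut, all samples are harvested alike, and the fivefold drop with wild type shows that enough inhibitor-sensitive reporter reaches the cytometer.

The other source of HA is ICP47 itself, so could it contribute to the staining? It is made in the cytosol and binds the cytosolic face of TAP, where antibody cannot reach it in intact cells on ice. Leaky cells could stain, but the DAPI gate removes them, and protein released from dead cells should mostly wash away. To explain your result, the variant would have to supply an extra 70% of the empty-vector signal while similarly expressed wild type, carrying the same tag, supplies at most 20%. That is implausible, and the no-reporter control, run with tagged ICP47, would reveal it.

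The variant might instead be lost to degradation, but its similar abundance on the immunoblot argues against that. Gating on GFP may include some cells lacking one plasmid, but this should affect both constructs alike.

You can therefore conclude that one or more of residues 50–52 is needed for efficient class I downregulation in these cells. Suppression falls from about 80% to about 10%, so the substitution largely abolishes the effect, most likely by weakening TAP inhibition. It does not show that these residues contact TAP directly. They lie outside the N-terminal core inhibitory region, roughly residues 3–34, and could instead stabilize the inhibited complex or the conformation of ICP47. Single substitutions and TAP binding and transport assays would resolve those details.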